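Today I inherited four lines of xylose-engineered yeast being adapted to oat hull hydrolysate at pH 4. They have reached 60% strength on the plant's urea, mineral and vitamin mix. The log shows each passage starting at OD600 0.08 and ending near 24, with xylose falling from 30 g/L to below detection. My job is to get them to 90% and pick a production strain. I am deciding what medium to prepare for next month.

Is there any reason to leave the plant's mix? Cheap medium causes trouble when cultures stall after the hexoses and get transferred before they use xylose. Selection then favours survival and an early start, and giving most lines yeast extract helps them reach the last sugar.

My log shows that xylose is gone at the end of each passage. These cells already grow through the xylose phase on the nutrients they will get in production, so that ability is under selection every time. I will prepare the same mix for all four lines.

I will keep restarting at 0.08, transfer as growth flattens, and step up the hydrolysate when lag and final density have stopped getting better. The sugar assay stays in the routine, since it tells me that each batch is complete as the strength rises.

At 90%, I will streak out every line and compare colonies in that same medium, looking at residual xylose and biomass, then lag. Tomorrow I will make up more urea and salt stocks.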